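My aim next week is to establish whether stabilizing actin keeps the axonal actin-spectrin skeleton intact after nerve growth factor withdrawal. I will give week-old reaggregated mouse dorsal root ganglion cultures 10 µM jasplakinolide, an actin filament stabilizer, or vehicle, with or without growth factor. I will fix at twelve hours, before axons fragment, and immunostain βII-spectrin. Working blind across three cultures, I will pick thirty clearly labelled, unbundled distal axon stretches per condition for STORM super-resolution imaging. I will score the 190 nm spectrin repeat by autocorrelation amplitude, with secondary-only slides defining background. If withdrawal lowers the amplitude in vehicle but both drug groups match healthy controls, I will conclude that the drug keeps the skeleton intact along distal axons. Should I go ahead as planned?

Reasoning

Twelve hours of 10 µM jasplakinolide is a heavy exposure, and the drug can draw actin into aggregates, so it might disturb the skeleton by itself. We have a group with both drug and growth factor, which should reveal that, provided our measurement can see the damage. Background staining is less troubling, since randomly bound antibody has no reason to repeat every 190 nm and the secondary-only slides will show its level. Thirty stretches per condition still represent only three cultures, but comparing culture means can reveal a large rescue.

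The harder question is what the amplitude measures. Autocorrelation is ordinarily normalized, so it describes the regularity of whatever spectrin is present. If we removed half the molecules evenly from every ring, the spacing would be unchanged and the amplitude could remain high until noise took over. An axon could therefore lose much of its skeleton and still score well.

Now we add the way stretches are chosen. Clear labelling requires spectrin, so any region that has lost it is passed over. Suppose the drug preserved a third of the axon length while the rest went dim. We could easily find thirty bright, periodic stretches, and they would match healthy controls. Blinding would not help, because every observer would skip the same dim regions. The drug control would miss patchy loss for the same reason. We cannot say that such loss will occur, but we are confident that this design could mistake it for full protection.

We should therefore amend the plan in two ways before starting. We should choose stretches at random in an independent channel, such as tubulin or a membrane label, and keep them however faint their spectrin is. We should also measure spectrin intensity per unit length in those stretches, using identical conventional imaging settings before STORM. We can call the skeleton intact along distal axons only if both the amount and the periodicity stay close to healthy controls.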